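A test that needs more than the activity you care about will miss some of that activity.

Embryologists map retinoic acid signalling by staining for a gene that it switches on. In the late chick tailbud, the customary gene barely stains although signalling is active, possibly because it needs different receptors. Another target gene reveals the signal.

Vaccine makers count a viral vector by the visible harm it does to cultured cells. Some cell lines become infected yet hardly change, and the count comes out low. In both cases, the event happens without the chosen display.

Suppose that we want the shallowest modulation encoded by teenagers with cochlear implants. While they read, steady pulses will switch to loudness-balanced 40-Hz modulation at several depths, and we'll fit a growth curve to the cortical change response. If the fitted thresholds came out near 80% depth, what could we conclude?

Our display is the cortical wave, and the event behind it is encoding, so 80% might badly underrate these listeners. In implanted adults, for unknown reasons, the wave usually disappears below full depth while encoding persists. In teenagers we can only suspect this.

So try a second readout, the 40-Hz steady-state response during those same modulated stretches. Unlike a second gene, it can be mimicked by the implant itself. Sample fast enough to interpolate over each pulse, then measure phase at 34, 37, 40 and 43 Hz. The slope should imply a neural delay, 30–50 ms in adults, rather than zero. A verified response at 50% depth would overturn the fit and put threshold at 50% or less.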